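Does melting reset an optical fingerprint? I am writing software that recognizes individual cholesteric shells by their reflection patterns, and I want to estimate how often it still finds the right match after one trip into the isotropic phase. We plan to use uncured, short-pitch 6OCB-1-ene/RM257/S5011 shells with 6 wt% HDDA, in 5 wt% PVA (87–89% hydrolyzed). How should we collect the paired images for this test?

Your match rate needs shells that still exist for the second image, and that depends on the PVA grade. In the solution you list, these shells get through heating and then burst within seconds of returning to the cholesteric phase. Your software could score a vanished shell as an erased fingerprint. With 98% or 99+% hydrolyzed PVA, the shells remain whole.

Dissolve the 99+% grade (85–124 kg/mol) in hot water and use it at 5 wt% in both the core and the surrounding liquid. Measure the mixture's clearing range, form the shells about 10 °C below it, and leave them at that temperature for about 12 hours. Take your reference images at 25 °C, heat slowly until the shells are fully isotropic, cool at 3 °C/min to 25 °C, and image them again.

The color will return with an irregular texture, which is what your matcher must face. Don't build features around focal conic domains, as this grade largely or entirely suppresses them. Collect both image sets, references included, from shells made in 99+% PVA.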